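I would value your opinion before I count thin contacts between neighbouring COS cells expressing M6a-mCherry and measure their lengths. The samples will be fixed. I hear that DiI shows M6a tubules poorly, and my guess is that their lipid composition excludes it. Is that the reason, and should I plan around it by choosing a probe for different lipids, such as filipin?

DiI does label these tubules incompletely, but the reason is unsettled. The membrane might disfavour it, or too little dye might reach such small structures. I would not choose a probe on either theory. Filipin itself stains the tubules faintly and often misses their tips, which could make a contact look like a gap.

Follow each protrusion in the mCherry channel. For comparison, express an mCherry membrane marker that induces no tubules, at similar levels and with similar delivery to the surface. Should you need a common stain, NBD-C6-sphingomyelin reaches the ends better. Apply it at 5 µM in PBS for 1–3 hours at room temperature, after 30–60 minutes in 4% paraformaldehyde, and confirm its counts and lengths against the tag.

First, though, find out whether the protrusions survive fixing. Record about 5–10 cells from each group before and afterwards. A decline in number or length in either group, larger than retracing and frame-to-frame variation, means doing the whole experiment live.

Leave out the filipin and score your contacts from mCherry.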